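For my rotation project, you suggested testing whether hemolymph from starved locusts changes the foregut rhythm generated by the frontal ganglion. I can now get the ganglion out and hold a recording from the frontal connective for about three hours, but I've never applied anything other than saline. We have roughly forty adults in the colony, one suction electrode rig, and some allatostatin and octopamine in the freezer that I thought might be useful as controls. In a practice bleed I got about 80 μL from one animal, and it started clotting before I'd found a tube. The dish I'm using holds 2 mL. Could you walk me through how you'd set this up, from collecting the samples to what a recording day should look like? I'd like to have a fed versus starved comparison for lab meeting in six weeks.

I'd test fed and starved hemolymph on each ganglion, using pooled samples diluted in a much smaller bath. Volume is your main constraint, so build a petroleum jelly well holding about 100 μL and check it for leaks with dye. A 20% application then costs 20 μL per fill, against 400 μL in your dish.

Allocate eight donors per group, twelve animals for recordings, and the rest for pilots and failures. Match donors for age and sex, starve one group for 48 hours with water, and bleed the others about 30 minutes after a meal. Keep the recording animals on one feeding schedule.

Have chilled, labeled tubes open before you start. Cool each locust for ten minutes, puncture the membrane at a hindleg base, and pipette the hemolymph straight into an equal volume of ice-cold saline. Spin at about 10,000 g for five minutes at 4°C, then freeze the supernatant in single-use aliquots, ideally at −80°C. Avoid EDTA and citrate, which bind calcium. If it still clots or darkens, heat both groups' samples at 95°C for five minutes and respin, accepting that you'll lose heat-sensitive factors. Make two or three independent pools per group so that one odd donor can't drive the result.

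On a recording day, let the rhythm settle for 30 minutes, then do a saline exchange as your handling control. Record ten minutes of baseline, ten in the first sample at bath temperature, and thirty of wash, then repeat with the other. Code the tubes and alternate the order between preps. Finish with 1 μM allatostatin to check responsiveness, keeping 10 to 100 μM octopamine as a backup. Compare the change in burst frequency from baseline, paired within each ganglion.

Spend week one testing the well and drugs, and week two piloting 10%, 20% and 50% hemolymph and collecting pools. In two fresh pilot ganglia, apply your strongest sample twice with the planned wash, since some peptide responses stay desensitized for hours in a prep that looks recovered. That may not happen here, but if the second response is clearly smaller, randomize each ganglion to one sample and compare between ganglia. That leaves three weeks to get at least eight good preps and one for analysis.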